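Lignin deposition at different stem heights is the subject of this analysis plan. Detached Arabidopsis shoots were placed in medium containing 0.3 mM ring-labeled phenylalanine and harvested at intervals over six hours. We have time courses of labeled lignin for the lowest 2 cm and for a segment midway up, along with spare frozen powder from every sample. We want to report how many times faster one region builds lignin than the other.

We will first measure free phenylalanine enrichment, labeled/(labeled + unlabeled), at each height and time. The base acts as a sink, so expect roughly 20–30 times less free label above it despite similar endogenous pools. That factor is thinly documented, and uptake cannot supply local values.

Raw lignin slopes would confuse label delivery with synthesis. We will approximate each region's rate by dividing its slope by its own enrichment over an interval when enrichment is steady. Feeding itself appears to accelerate basal consumption, so we will compare doses before calling the ratio native.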